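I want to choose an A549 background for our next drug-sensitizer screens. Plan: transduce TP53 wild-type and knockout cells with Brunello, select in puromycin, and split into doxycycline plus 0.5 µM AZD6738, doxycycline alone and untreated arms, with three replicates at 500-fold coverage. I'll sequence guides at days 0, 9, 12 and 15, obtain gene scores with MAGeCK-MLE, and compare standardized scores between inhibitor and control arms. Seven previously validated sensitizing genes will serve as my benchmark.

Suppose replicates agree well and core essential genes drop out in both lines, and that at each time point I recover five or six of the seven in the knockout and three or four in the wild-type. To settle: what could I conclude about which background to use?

Your comparison has a sensible mechanism behind it. Cas9 cutting activates p53 in wild-type cells, adding guide-dependent fitness costs that can obscure modest drug sensitization. Essential genes can still drop out well in both lines because their effects are much larger.

One question is whether MAGeCK-MLE itself creates the gap. Its variance estimates and your standardization can move borderline genes across a cutoff. However, both lines share the library, design and analysis, and have good replicate agreement, so the model would need to penalize one background at every time point without a corresponding difference in the counts. That seems unlikely. Another method might shift a gene, but I would not expect it to reverse the ranking. Looking at the guide-level fold changes for the seven would show how close the misses were.

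The other limit is the benchmark. The advantage is about two genes, and successive time points come from the same cultures, so they show persistence without being independent confirmations. Some of the advantage could also reflect greater ATR dependence after p53 loss. That restricts how far you can generalize, but either explanation favours the knockout for finding these sensitizers.

I would use the TP53 knockout for the next screens. You could conclude that it recovers known AZD6738 sensitizers more sensitively under your conditions, although the size of the advantage is uncertain and may differ for other drugs. Keep the wild-type for validating hits and for questions that need intact p53.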